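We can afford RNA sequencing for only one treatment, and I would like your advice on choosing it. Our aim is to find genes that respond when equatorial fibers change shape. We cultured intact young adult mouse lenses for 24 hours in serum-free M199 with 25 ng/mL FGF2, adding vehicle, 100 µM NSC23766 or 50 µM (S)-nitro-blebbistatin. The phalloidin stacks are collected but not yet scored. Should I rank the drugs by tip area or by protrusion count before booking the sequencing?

Repeat the cultures before ranking by either measure, because these conditions could select the wrong drug. At 25 ng/mL, FGF2 itself compacts tips and suppresses Rac-dependent protrusions, potentially leaving NSC23766 little to remove. Meanwhile, nitro-blebbistatin at 50 µM makes fibers abnormal, so it might win through toxicity and leave you sequencing an injury response.

First, lower FGF2 to 1 ng/mL throughout. That is enough to hold young fibers near normal for a day. The much larger amounts used to differentiate explants serve a different purpose.

Next, verify your batch, as this recommendation has little quantitative backing. Image vehicle lenses alongside freshly fixed ones and compare equal distances from the fulcrum. You want hexagonal bases free of protrusions nearest it and lamellipodia farther back. Should the patterns differ, screen 0, 0.5, 1 and 5 ng/mL for the best agreement.

Then retest nitro-blebbistatin at 40 µM and NSC23766 at 100 µM with matched solvent, confirming that both are below toxic levels. Score area and protrusions separately in each zone. Choose the drug giving a reproducible change in otherwise healthy fibers, and collect RNA under those same conditions.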